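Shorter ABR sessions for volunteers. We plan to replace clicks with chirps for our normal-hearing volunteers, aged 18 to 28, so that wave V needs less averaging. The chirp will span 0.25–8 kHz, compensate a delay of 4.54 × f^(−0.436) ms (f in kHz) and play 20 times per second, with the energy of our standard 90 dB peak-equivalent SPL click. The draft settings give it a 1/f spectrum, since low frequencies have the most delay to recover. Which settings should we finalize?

1. Change the spectrum to white. Both spectra raise the response below 0.5 kHz by about 40% over a matched click, but a 1/f chirp also loses up to a third at the cochlear base, leaving much less wave-V gain. The likely reason is that strong low frequencies reach the base too, and the chirp puts them out of step with its high-frequency drive.
2. Keep the planned energy, sweep and rate, since these expectations depend on them.
3. Record a white click of equal energy to measure the gain, then set session length from the white chirp.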